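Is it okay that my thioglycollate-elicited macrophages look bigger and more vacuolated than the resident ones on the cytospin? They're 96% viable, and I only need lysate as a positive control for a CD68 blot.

Yes, that's normal. Thioglycollate-elicited macrophages are larger and more vacuolated than resident ones because they have taken up broth components and expanded their lysosomes. CD68 is mainly a lysosomal protein, so they make an excellent positive control, and 96% viability is fine.

Go ahead and lyse them in cold RIPA with protease inhibitors, about 100 µL per million cells, and load 10 to 20 µg. Expect a broad band at roughly 75 to 110 kDa, well above the predicted 35 kDa, because CD68 is heavily glycosylated. Check the antibody datasheet before adding reducing agent, since some clones, including FA-11, work best under nonreducing conditions. Freeze the rest in single-use aliquots at minus 80°C for later blots.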